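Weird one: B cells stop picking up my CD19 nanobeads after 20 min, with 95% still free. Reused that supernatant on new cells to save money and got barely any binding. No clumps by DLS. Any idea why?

My best bet is that only a small fraction of your beads bind CD19 well, and the first cells took nearly all of them. The 95% left over would then be particles with too little active, accessible antibody, which look perfectly normal by DLS. If the first cells had simply saturated, that supernatant should have labelled new ones almost as well.

These are the causes I'd consider, likeliest first:

1. Most beads bind poorly because antibody number and orientation vary, which may be normal for the product. If you suspect poor coupling or ageing, try a new lot or, if you make them, increase the antibody per bead or use oriented coupling, such as site-specifically biotinylated antibody on streptavidin beads.
2. Something from the cells is blocking the beads, such as CD19-bearing vesicles or debris. Use well-washed, highly viable cells and label at 4°C.
3. Free antibody in the stock is occupying CD19. This fits less well, since it should hinder the first round too, but washing the beads on a suitable magnetic column removes it.
4. The beads lose activity once diluted. Dilute them just before use in PBS with 0.5% BSA.

You can separate these in one experiment. Using one batch of cells and matched bead concentrations, compare fresh beads, spent beads washed into clean buffer, fresh beads in bead-free medium previously incubated with cells, and beads held for 20 minutes without cells. If washed spent beads still fail while the others work, that supports the first cause. Inhibition by the cell-exposed medium points to the second, rescue by washing suggests the third, and failure of the held beads means the fourth. The fresh beads also confirm that your second batch of cells can bind.

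For now, stop reusing the supernatant. Your 20 minute plateau may be well below what the cells can hold, so if you need higher loading, pellet them and repeat with fresh beads until it stops rising. Start with three rounds of 30 minutes at 4°C, taking CD19-negative cells through the same rounds because background accumulates. To save money, titrate down to the lowest dose that does the job, and compare lots by beads bound per cell, because total iron won't reveal the active fraction.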